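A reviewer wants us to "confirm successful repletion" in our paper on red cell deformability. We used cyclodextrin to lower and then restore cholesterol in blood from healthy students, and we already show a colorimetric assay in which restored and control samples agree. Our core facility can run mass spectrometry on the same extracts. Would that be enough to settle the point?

**Accepted answer:** No, because any extraction discards location. Cells with perfectly restored totals may still lack their peripheral cholesterol domains and filter poorly. Spend the money on confocal time. Repeat control, depletion and add-back on newly drawn blood, stain the living cells with cholesterol-binding mCherry-D4 at 20 °C, and mount them identically. Score domains per face as peripheral or central, without relying on overall brightness. Claim success only when content, domain numbers and the peripheral proportion all fall within tolerances preset from control replicates. Evidence here is limited, and your regimen might pass, so look.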